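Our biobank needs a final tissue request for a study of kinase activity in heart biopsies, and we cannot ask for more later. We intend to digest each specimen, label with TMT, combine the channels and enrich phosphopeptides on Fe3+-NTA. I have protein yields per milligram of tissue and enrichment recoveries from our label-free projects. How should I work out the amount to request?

Base the request on recovery measured with labeled material. TMT-labeled phosphopeptides can run through Fe3+-NTA, so your label-free figure could leave you short.

Using a labeled digest of spare tissue, add equal amounts of TMT-labeled phosphopeptide standards before enrichment in one aliquot and afterward in another. The before-to-after signal ratio gives recovery. If it is poor, first try 0.5% acetic acid, on a tip equilibrated with that acid at pH 3.0, and adopt it if it loses less with acceptable specificity. Divide the tissue needed at complete recovery by your measured fraction, and request that amount.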